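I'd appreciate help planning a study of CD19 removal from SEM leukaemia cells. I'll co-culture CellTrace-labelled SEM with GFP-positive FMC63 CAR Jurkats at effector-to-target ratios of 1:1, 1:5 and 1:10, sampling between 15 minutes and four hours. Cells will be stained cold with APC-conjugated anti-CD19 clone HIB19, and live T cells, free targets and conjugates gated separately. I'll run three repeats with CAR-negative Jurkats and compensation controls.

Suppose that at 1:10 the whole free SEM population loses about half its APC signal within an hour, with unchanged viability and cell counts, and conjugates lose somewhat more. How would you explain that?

I first need to explain how one Jurkat affects ten targets. A shift in the whole population, with stable counts and viability, argues against selective killing of CD19-bright cells. But free at sampling doesn't mean untouched, and an hour allows repeated brief contacts in a reasonably dense culture.

My main concern is masking, because HIB19 and FMC63 compete for overlapping sites. Could shed or transferred CAR be hiding CD19 on free cells? With roughly tens of thousands of CD19 molecules per target, covering half on ten targets would require each Jurkat to donate roughly a hundred thousand CARs or more within an hour. That is comparable to its entire surface supply, so I doubt masking dominates. In conjugates, however, CAR is still engaged and antibody access to the synapse is restricted, so masking could easily explain the extra drop.

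I would therefore read the free-cell result as mostly real loss of surface CD19 after transient CAR encounters, through internalisation by SEM and trogocytosis by Jurkats, provided CAR-negative cultures stay bright. It is too fast for reduced transcription to explain, and I wouldn't take the conjugate difference as evidence of greater removal. To separate the routes, I'd stain fixed, permeabilised cells for the CD19 cytoplasmic tail and image them. Puncta inside SEM would indicate internalisation, CD19 in Jurkats would indicate transfer, and an undiminished SEM surface rim would reveal masking.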